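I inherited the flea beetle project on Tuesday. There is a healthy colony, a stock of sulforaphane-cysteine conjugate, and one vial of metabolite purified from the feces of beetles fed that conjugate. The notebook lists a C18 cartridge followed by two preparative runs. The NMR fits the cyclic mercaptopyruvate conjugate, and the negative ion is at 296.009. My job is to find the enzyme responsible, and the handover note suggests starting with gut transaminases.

What does that vial actually tell me? The cysteine nitrogen is gone, but I don't know when it left. The 4-amino analogue can turn into this hydroxy form unaided, and this sample had three purification steps in which to do so. Rerunning the vial won't settle anything.

I need fresh feces, extracted and injected straight away, plus a control from conjugate-free food. I'll look for 295.025 eluting ahead of 296.009. Then I'll put the same extract through the old cleanup and see whether the first peak gives way to the second.

I should order [¹³C₃,¹⁵N]cysteine today to make labeled conjugate, because carbon alone won't answer this. A gain of four in the amino form would mean the nitrogen stayed. The hydroxy form should gain three, putting both at 299, so I need clean separation.

If the nitrogen stays, L-amino acid oxidases move to the top. They're only candidates, since the precedent is one beetle species with no identified enzyme, and transaminases might contribute too. I won't clone anything until I've followed both products in gut extracts with and without oxygen and keto acid.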